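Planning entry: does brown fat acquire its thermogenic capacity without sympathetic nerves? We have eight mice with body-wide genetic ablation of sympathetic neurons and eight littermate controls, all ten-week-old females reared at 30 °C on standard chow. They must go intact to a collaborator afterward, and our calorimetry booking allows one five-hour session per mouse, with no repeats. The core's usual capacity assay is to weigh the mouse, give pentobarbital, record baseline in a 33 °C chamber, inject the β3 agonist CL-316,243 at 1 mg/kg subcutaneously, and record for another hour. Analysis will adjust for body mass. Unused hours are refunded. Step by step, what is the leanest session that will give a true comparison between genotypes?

The usual assay assumes that the agonist reaches brown fat, stimulates it fully, and finds a circulation able to supply the oxygen demanded. CL-316,243 acts directly on adipocytes, so absent nerves do not block it, and a near-maximal dose makes denervation supersensitivity a minor concern. Shared age, sex, diet and thermoneutral rearing remove the main differences in prior recruitment.

The circulatory assumption transfers less well. Pentobarbital suppresses movement, but also depresses blood pressure and breathing. Normal mice retain some sympathetic compensation, whereas these mutants lack that supply to the heart and vessels. Poor perfusion could slow subcutaneous absorption and limit oxygen delivery, making competent brown fat appear deficient in exactly one genotype. A warm chamber and mass adjustment would not correct this. The mice must also survive unharmed, and no session can be repeated.

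Omitting anesthesia brings back activity and handling stress. Activity can be handled by comparing quiet intervals. Handling stress may differ between genotypes, but largely fades within an hour, while the agonist acts for several hours. Reading the second hour therefore makes a separate vehicle period unnecessary. Conscious mice are best held at their accustomed 30 °C, which also lets them shed the induced heat more easily than 33 °C. Settling and baseline require about two hours, and the response another two.

Run four hours awake, without pentobarbital. Weigh, acclimate for 90 minutes at 30 °C, and record baseline for 30 minutes. Inject CL-316,243 at 1 mg/kg subcutaneously and record for two hours. Compare the rise in resting oxygen consumption from baseline to the final hour, with body mass as a covariate. Anesthetic bias is an unproven risk, but credible enough to make this clearly the sounder comparison.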